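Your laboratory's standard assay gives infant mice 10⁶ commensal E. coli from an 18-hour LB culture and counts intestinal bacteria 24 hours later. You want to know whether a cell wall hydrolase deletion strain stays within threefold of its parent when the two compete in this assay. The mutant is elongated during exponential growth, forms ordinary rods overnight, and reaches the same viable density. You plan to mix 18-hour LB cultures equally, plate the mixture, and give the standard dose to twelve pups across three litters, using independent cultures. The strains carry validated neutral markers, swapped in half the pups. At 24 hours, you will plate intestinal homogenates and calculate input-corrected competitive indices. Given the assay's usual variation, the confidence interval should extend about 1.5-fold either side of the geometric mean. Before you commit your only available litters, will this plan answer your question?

The mutant's shape is what could make my colony counts misleading. An elongated cell has more mass than a short rod but still gives one colony, so mixing exponential cultures by turbidity could give an unequal dose, and long cells might survive the stomach differently. My inoculum comes from 18-hour cultures, however, when the mutant forms ordinary rods at the parent's viable density. Each pup will get about half a million comparable cells of each strain, and plating the mixture corrects any remaining imbalance.

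The mutant may well elongate again once it grows in the intestine. Would that spoil the comparison? If it divides less often or is cleared more readily, it leaves fewer viable units, and that is part of the competitive outcome this assay measures. I could not say that elongation caused a deficit, or that a growing inoculum would behave the same way, but my question requires neither.

Chance loss on the way in could also scatter the ratios. Yet even if only one cell in a thousand established itself, there would be about 500 founders of each strain, and the ratio would wander by only around 6%. A much tighter bottleneck should already be reflected in the assay's usual variation. The markers are validated and swapped, independent cultures guard against one odd flask, and having both strains in each pup cancels much of the difference between pups and litters.

That leaves precision. With an interval extending 1.5-fold either way, a geometric mean between 0.5 and 2 keeps the whole interval within threefold. A mean below about 0.22 or above 4.5 puts it wholly outside. Values in the gaps would be inconclusive, but any experiment of finite size has such a zone near its boundary, and this one is acceptably narrow.

I will commit the litters to the plan as it stands. I am confident it measures what I am asking, and it should give a clear answer unless the true difference lies near threefold.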